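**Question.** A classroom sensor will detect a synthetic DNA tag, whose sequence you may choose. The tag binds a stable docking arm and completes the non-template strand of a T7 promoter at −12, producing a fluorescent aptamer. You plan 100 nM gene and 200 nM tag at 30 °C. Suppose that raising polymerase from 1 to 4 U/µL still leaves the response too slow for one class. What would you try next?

**Model answer.** Too little tag is the natural suspicion, but a twofold excess with stable docking should already occupy the gene.

Even fully assembled, however, this recognition site contains a backbone break. An enzyme can work poorly with one strand interrupted and well with the other, and supplying more enzyme need not remove the difference. Here the tag leaves the break on the costly side, so further adjustment of concentrations could waste reagent or get a workable sensor abandoned.

At −12, a non-template nick roughly doubles T7 response times, possibly through weaker binding, while a template nick performs close to an intact promoter.

Reverse the layout. Make the non-template strand continuous from docking arm through aptamer, end the template strand at −12, and choose a tag that supplies the missing template bases. Keep 4 U/µL polymerase and compare early slopes with the old design, expecting roughly a twofold gain.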